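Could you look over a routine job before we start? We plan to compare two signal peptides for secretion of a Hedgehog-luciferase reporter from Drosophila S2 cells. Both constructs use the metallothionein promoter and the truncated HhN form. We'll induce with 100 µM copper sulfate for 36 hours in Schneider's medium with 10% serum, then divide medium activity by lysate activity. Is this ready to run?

You're asking cells for a lot of one product on their everyday diet, so I first checked what that product consumes. When a raw material runs out, output reflects the supply, and a good construct can look poor.

Full-length Hedgehog reporters have just this trouble. They use cholesterol as a reactant when they cleave themselves, insect cells make no sterols, and serum may provide too little. Uncleaved precursor stays inside and lowers the secretion ratio, which is why such cultures are given extra cholesterol.

That requires a precursor awaiting cleavage, though, and both of your constructs are HhN. They lack the processing domain and never acquire cholesterol, and adding it doesn't increase HhN secretion. Go ahead with your usual medium and compare the two ratios as planned.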